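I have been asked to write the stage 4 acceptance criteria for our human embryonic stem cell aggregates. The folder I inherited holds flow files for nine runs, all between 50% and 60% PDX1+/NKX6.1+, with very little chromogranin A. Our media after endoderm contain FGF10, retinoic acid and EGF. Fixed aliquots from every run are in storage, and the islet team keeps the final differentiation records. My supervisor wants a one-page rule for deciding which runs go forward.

My first thought is to pass anything above 50% with little chromogranin A. But nothing in our media blocks BMP, so cells meeting that description could also be expressing intestinal genes and might barely respond to induction. Nor should I reward low chromogranin A, since productive cultures can have plenty of early endocrine cells.

I need to look inside the population I am counting. I will co-stain the aliquots for PDX1, NKX6.1 and CDX2, gate against definitive endoderm, and calculate triple-positives over all double-positives. That excludes CDX2 in NKX6.1-negative cells, which even good runs can have. There is no established threshold, so I will plot my ratio against the islet team's C-peptide+/NKX6.1+ yields and see whether it supports one for our line.

If co-expression is widespread, I will pilot Noggin at 50 ng/mL across stages 2–4, watching for progenitor loss. The page must also say that recipe changes require better endocrine output in parallel inductions. Otherwise someone could pass my criterion with a stage 2 pulse of LDN193189, which can suppress CDX2 and leave yield unimproved.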